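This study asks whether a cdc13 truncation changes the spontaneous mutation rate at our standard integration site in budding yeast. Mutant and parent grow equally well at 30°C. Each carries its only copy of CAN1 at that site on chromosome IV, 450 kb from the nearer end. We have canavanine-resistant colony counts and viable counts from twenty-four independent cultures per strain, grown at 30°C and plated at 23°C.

The analysis will be an ordinary comparison of two rates. Healthy-looking capping mutants can have extra mutations within roughly 90 kb of a telomere, because a minority of cells expose long single-stranded tracts there. At 450 kb, our reporter lies far beyond that reach, so no positional allowance or additional reporter sites are needed.

For each culture, we will solve μ = f/ln(Nμ), where f is resistant frequency and N is final cell number. We will compare median rates with 95% confidence intervals and report the conclusion for this site.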